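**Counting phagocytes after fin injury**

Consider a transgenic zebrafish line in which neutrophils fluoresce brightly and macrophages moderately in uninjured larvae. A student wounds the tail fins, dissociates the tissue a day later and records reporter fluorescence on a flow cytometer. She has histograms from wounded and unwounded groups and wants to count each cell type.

Most people would reuse the unwounded brightness threshold. However, promoter activity can change with activation and maturity. In LysM-EGFP mice, limited evidence indicates that normally bright neutrophils and intermediate monocytes largely overlap during established splenic Listeria infection. Whether wounded fish behave similarly needs its own check. Identify both cell types with independent lineage labels, then compare their reporter histograms in wounded and unwounded larvae at identical settings. Count by brightness only where the threshold still separates them. Where they overlap substantially, count by the independent labels or report one combined population.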